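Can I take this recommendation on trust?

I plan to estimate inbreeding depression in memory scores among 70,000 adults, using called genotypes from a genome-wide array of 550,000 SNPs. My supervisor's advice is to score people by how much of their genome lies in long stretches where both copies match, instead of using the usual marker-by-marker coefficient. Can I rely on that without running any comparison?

No. Follow the advice, but check it, because the evidence is mixed across labs.

On human arrays, the marker-by-marker coefficient, F_UNI, flattens the slope relative to F_ROH, the genome share in homozygous stretches over 1.5 Mb. The multiplier is approximately var(F_ROH)/var(F_UNI), and the flattening is strongest in outbred samples.

Using a well-powered trait like height, run three regressions with matching covariates: F_ROH, F_UNI and both. Expect that multiplier between the first two, and little gain from F_UNI in the third. Keep F_ROH for your main memory analysis unless those fits clearly say otherwise.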